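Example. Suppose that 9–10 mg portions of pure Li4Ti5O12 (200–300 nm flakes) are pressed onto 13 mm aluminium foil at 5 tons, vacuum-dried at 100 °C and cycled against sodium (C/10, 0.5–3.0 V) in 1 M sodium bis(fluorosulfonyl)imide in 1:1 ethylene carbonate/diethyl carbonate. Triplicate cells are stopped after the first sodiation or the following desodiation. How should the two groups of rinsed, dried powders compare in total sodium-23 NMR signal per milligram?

The powders stopped after sodiation should give clearly more sodium-23 signal per milligram. Those stopped after desodiation should give a smaller signal that is still above zero.

The starting material contains no sodium. On discharge to 0.5 V, sodium enters the titanate as some Ti(IV) is reduced to Ti(III), forming a sodium-rich phase alongside a lithium-rich one. The theoretical limit is three sodium ions per original formula unit, or about 175 mAh/g, which corresponds to roughly 6.5 micromoles of sodium per milligram of starting oxide. Actual uptake will be lower because sodium moves slowly through particles of this size. Electrolyte reduction also deposits sodium-containing interphase products on the surface.

Charging to 3.0 V removes much of the inserted sodium, but leaves some trapped in the particles and much of the interphase in place. Rinsing removes most of the residual electrolyte salt from both groups. The difference between them therefore mainly reflects reversibly stored sodium.

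Could the absence of carbon and binder change this? Pristine Li4Ti5O12 conducts poorly, so these electrodes may polarise more and use less of their capacity than conventional ones. To erase the difference, though, contact would have to be so poor that almost no sodium went in and came back out. The flakes are pressed firmly together, the current is only about 0.17 mA, or roughly 0.13 mA/cm², and the titanate becomes more conductive as Ti(III) forms. Both groups also use the same electrode construction. Imperfect contact could narrow the gap, but it would not reverse the order.

With spectra acquired under the same quantitative conditions and normalised to mass, the sodiated powders will therefore show inserted sodium plus interphase sodium, while the desodiated powders will show the smaller amount left in the interphase and trapped in the oxide.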